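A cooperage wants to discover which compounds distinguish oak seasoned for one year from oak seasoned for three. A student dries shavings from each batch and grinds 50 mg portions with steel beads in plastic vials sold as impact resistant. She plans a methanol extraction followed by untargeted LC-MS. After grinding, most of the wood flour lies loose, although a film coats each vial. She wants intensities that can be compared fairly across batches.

**1. Should she add methanol to the grinding vials so that no wood is wasted?**

No. Impact-resistant vials still get scratched by steel, and methanol extracts contaminants from the worn surface. These add false features and can suppress real ones, and blank filtering addresses only the first problem. She should move the loose, dry flour into a clean, tared tube, weigh it and add solvent there. The beads and film stay behind, with no scraping or washing out.

**2. Suppose 40 mg reaches the new tube. How does she allow for the rest?**

She calculates normalized intensity as measured intensity divided by transferred mass, here 40 mg. Using the initial 50 mg would understate that sample's values by a fifth.

**3. How can she tell whether the precaution helps with her materials?**

The evidence is slim, and a benefit for wood is plausible rather than proven. She should mill vials containing only beads, extract some directly and give others a mock transfer, then compare feature counts and total signal. She should also examine the oak spectra for polymer series, since loaded vials may wear differently and debris can move with the flour.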